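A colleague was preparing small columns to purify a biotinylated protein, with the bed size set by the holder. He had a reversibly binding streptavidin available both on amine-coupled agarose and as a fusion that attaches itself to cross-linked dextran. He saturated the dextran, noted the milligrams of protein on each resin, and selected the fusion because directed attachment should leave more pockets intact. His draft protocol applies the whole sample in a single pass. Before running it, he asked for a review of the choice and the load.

His reasoning about intact pockets is plausible, but it cannot establish which column holds more. That depends on ligand density multiplied by targets bound per ligand. A fusion can saturate its support at around a third of the density of well-coupled agarose, probably because anchors and linkers occupy surface. Even if each molecule binds half as much again, the bed then holds only half as much target.

He should revise the protocol in this order.

First, he should name the constraint. The holder fixes his bed volume, which favours dense coupling. If preparation time were tighter than space, one-step immobilization of the fusion from crude extract would count for more.

Second, he should recount the ligand in moles. Density in nmol per settled ml equals 1,000 × mg/ml ÷ assembled mass in kDa. He must include every fused domain, because milligrams flatter the heavier construct.

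Third, he should calculate each capacity in mg/ml as density × usable sites × efficiency × target kDa ÷ 1,000, and take the higher. For a bulky target, he can assume two usable sites per tetramer, with efficiencies of 0.5 for amine coupling and 0.75 for the fusion. This is the step most likely to change his choice.

Fourth, he should roughly halve the fusion's capacity if he decides to run it half saturated to let detached ligand rebind.

Fifth, he should multiply by bed volume and apply about 80% of that amount, splitting the sample if necessary.

Finally, he should test the estimate, since the starting efficiencies have thin support and sparse coupling could reverse the ranking. He can overload one column, wait 30 minutes, and subtract the flow-through and washes from the input. He should also assay the eluate to establish recovery. Brief spins need their own measurement.

He should check the labelling too. A singly biotinylated target may bind the fusion resin too weakly to purify.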